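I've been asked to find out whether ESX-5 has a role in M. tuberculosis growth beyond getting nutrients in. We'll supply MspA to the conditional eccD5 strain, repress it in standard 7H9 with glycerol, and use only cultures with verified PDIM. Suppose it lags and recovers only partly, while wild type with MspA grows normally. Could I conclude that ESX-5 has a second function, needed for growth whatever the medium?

PDIM loss would be most people's first objection, since it changes permeability, but we're verifying the lipid.

The weak point is that I'd be attributing whatever a repair fails to fix to the original defect. A repair that lets things in indiscriminately can cause trouble of its own, sometimes only in the damaged cell. The remaining deficit then depends on what happens to be outside.

With this strain, the copper and zinc in 7H9 produce just such a lag, probably by entering through MspA faster than the cells can detoxify them. Wild type with MspA is unaffected, so it can't clear the medium. I'd be claiming a general growth requirement from a sensitivity to our recipe.

Before concluding anything, I need the experiment in a base with neither metal added. A copper-free repeat would mislead me again, because zinc at about 3.5 µM is enough by itself. I'll omit iron initially too, though it's tolerated and can go back if growth is poor. I'll include unrepressed porin and empty-vector cultures, since the lag appears even without drug. If the repressed porin strain then matches the unrepressed controls, with EccD5 still depleted and the repressed empty-vector strain inhibited, I'll report full rescue in that medium.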